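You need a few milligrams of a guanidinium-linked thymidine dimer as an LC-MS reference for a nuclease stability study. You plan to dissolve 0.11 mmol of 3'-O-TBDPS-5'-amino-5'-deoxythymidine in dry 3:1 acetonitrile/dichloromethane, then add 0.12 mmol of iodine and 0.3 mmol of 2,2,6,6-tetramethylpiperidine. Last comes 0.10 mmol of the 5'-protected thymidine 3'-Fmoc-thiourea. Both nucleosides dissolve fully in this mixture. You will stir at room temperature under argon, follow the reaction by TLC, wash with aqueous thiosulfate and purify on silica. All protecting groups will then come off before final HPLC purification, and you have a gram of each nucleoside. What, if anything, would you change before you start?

Let us begin with the quantities. The thiourea is limiting at 0.10 mmol, and iodine should remove its sulfur to give a carbodiimide, which the 5'-amine then captures. That releases 0.20 mmol of hydrogen iodide, so 0.3 mmol of base is enough. Both partners dissolve, and dry solvent limits competing urea formation.

The order of addition deserves thought, because the amine meets iodine and base before the thiourea arrives. Amines can form iodine complexes or N-iodo species, and prolonged exposure could oxidise a primary amine further. However, the early species should remain able to oxidise the thiourea, which reacts much more readily. With little excess iodine and a short wait, I would not expect serious loss. Your order also means the amine is already present when the carbodiimide forms.

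Could the base remove Fmoc? Piperidine certainly would, but tetramethylpiperidine is heavily hindered, and much of it becomes protonated as the reaction proceeds. Slow cleavage is mainly a risk on long standing. Thymine has a methyl group at the position where uracil is readily iodinated, and TBDPS should tolerate these conditions. If the unnamed 5' group is a trityl type, the basic mixture protects it from acid.

A free guanidinium would cling to silica, but the compound you put on the column still carries Fmoc, which greatly lowers its basicity. The very polar product appears only after deprotection, when you are using HPLC anyway.

Finally, compare what you need with what a preparative synthesis would demand. The theoretical yield is roughly 50 mg of deprotected dimer, so even 10% overall supplies your reference. A gram of each nucleoside allows many further attempts.

I would change nothing and run it as written. Have the thiourea ready so that it goes in promptly after the base, and work up as soon as TLC shows it is consumed. I am fairly confident that the first attempt will give enough material.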